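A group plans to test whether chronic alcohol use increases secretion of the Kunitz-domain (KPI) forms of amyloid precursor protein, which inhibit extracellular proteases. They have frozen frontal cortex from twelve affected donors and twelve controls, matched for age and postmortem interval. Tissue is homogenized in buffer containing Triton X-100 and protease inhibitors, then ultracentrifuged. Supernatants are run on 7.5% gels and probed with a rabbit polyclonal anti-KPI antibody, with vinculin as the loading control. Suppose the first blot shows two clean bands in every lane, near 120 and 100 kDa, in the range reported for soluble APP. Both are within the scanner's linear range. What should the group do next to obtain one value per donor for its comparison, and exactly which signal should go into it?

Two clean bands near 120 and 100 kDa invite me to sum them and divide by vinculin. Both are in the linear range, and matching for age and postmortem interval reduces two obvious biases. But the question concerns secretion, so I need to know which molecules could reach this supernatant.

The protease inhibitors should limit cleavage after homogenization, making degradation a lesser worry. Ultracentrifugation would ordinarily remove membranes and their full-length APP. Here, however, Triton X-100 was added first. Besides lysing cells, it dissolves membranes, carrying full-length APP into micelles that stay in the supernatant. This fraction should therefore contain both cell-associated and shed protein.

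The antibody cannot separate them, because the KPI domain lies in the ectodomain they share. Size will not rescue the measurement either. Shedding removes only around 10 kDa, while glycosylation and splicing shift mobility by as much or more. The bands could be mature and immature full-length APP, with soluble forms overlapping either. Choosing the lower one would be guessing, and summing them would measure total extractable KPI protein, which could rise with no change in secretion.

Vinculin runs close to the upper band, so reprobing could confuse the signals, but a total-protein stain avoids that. I also have to ask what shows that either band contains a cleavage product of APP. So far, nothing does. A polyclonal antibody could detect immature precursor or the Kunitz domain of APLP2, and either might change with alcohol use independently of APP shedding. Each band needs positive identification before it contributes to a number.

The cut itself supplies a suitable marker, because it creates an end that intact APP lacks. General principles take me only that far. It is an empirical feature of cortical blots that the KPI band near 100 kDa tends to be missed by both sAPPα and sAPPβ end-specific antibodies, whereas the upper one coincides with them. The lower species remains unidentified.

I would therefore exclude the 100 kDa band and reblot these supernatants with cleavage-specific antibodies. Each donor's main value would be the upper sAPPα band divided by total lane protein, with the upper sAPPβ band analyzed separately. My one check would be co-staining with anti-KPI in a second channel to verify that the measured band overlaps it. Anti-KPI intensity alone cannot be called secreted, even in the upper band. I am confident about that limit and reasonably confident about the band assignment.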